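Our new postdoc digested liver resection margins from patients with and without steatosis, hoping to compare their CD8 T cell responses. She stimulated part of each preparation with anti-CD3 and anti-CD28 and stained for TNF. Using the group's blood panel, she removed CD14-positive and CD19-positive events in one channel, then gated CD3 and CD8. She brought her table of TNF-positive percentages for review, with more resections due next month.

Her table probably understates TNF responses, by a different amount in each patient. Some liver CD8 T cells carry CD14, apparently acquired from myeloid cells, and they are especially strong cytokine producers. Often they make up under a tenth, but they can approach half, enough to create or conceal a group difference. Findings vary between labs, so she must measure her own fraction.

I recommended moving CD14 to a clean channel, keeping CD19 in the dump and blocking Fc receptors. She should gate lymphocytes, strict singlets, live CD45-positive cells, dump-negative cells, CD3 and CD8, and only then display CD14 against a fluorescence-minus-one control. Positive events should match other CD8 cells in size, CD45 and T-cell receptor staining, which argues against doublets.

She should measure the positive fraction, f, before culture. If p and q are the TNF-positive proportions with and without CD14, the total response is fp + (1 − f)q, and dumping understates it by f(p − q). Her revised table should show the total, both subsets and unstimulated values.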